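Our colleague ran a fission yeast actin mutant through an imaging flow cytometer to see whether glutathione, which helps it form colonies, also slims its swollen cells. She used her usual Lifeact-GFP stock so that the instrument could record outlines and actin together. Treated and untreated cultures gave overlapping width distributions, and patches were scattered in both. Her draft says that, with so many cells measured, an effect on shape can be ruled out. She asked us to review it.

Every cell that passed through the instrument carried Lifeact. This probe alters actin dynamics and can partly correct a mutant's shape, leaving glutathione less to repair. Counting more cells cannot remove that bias. Scattered patches offer no reassurance, since shape can improve while they stay dispersed.

She should run calcofluor-stained wild type and mutant, each with and without Lifeact and glutathione, and confirm the growth benefit in those liquid cultures. Gating must not depend on GFP. For each independent replicate, rescue is untreated width minus treated width. Masking is untagged rescue minus tagged rescue, reported with a confidence interval across replicates. If Lifeact shifts the baseline or response, she should use untagged cells and phalloidin.

Should untagged cells also stay wide, she can delete a glutathione-degrading enzyme, titrate growth in twofold steps and measure shape again, including untreated double mutants. This may uncover an effect. Needing more glutathione suggests nutrition, whereas stronger rescue suggests the intact molecule acts. Evidence for masking is limited to one mutant, so her controls must decide.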